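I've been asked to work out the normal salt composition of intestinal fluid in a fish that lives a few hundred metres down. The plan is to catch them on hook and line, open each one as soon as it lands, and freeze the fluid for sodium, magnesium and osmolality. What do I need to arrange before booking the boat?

I'll need chilled tanks, because quick dissection doesn't guarantee resting values. Blackbelly rosefish reeled from about 400 m land with over triple the anterior gut Na⁺ of lab-recovered fish, roughly 50% higher osmolality and less Mg²⁺. Seawater probably enters during capture, though that's unproven. My species may behave differently, so I need both groups. I'll estimate resting values from fish held at habitat temperature until readings level off, allowing weeks. I won't treat deck samples as values at depth before testing a simulated capture with a non-absorbed tracer in the seawater.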